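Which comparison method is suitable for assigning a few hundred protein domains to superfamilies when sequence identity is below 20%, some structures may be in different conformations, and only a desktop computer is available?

Use Foldseek against a classified domain library such as ECOD, CATH or SCOPe, then check uncertain cases with flexible FATCAT. Foldseek detects many relationships below 20% identity and will search a few hundred domains on a desktop in minutes to an hour. Its default alignment compares local structural environments, so it tolerates hinge movements fairly well.

Choose one classification and stick to it, because their superfamily boundaries differ. Split multidomain chains first and trim low-confidence tails from predicted models. Search at high sensitivity (-s 9.5), then group the hits by superfamily. A reasonable starting rule is to accept an E-value below 0.001 with about 70% coverage of both domains and a clear lead over the next superfamily.

For the remainder, choose the method according to the difficulty:

- FATCAT is best when parts match well but cannot be superposed together. Run it on the top five to ten candidates, and distrust matches that need many twists in a small domain.
- DALI is slower but sensitive to remote relationships, so it is worth trying when Foldseek finds nothing convincing.
- TM-align gives a quick, interpretable check on rigid domains. A TM-score above 0.5 usually means the same fold, although a conformational change can pull a true relative below that.
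- HHpred supplies independent evidence from sequence profiles, which helps most when several superfamilies share a fold.

Sharing a fold does not establish common ancestry, especially for TIM barrels, Rossmann-like folds and helical bundles. For those, look for conserved functional residues or a profile match before assigning a superfamily, and otherwise report the fold alone.

Avoid ranking by RMSD alone, which rewards short alignments. If you judge FATCAT hits by RMSD and length, recalculate the RMSD from one rigid fit of its matched residues in the original coordinates, because even a few twists flatter unrelated domains too. Where there is a clear hinge, score the two parts separately.

Before the full run, test your cutoffs on about 50 domains of known classification, excluding hits above 20% identity so that the test is as hard as the real job.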